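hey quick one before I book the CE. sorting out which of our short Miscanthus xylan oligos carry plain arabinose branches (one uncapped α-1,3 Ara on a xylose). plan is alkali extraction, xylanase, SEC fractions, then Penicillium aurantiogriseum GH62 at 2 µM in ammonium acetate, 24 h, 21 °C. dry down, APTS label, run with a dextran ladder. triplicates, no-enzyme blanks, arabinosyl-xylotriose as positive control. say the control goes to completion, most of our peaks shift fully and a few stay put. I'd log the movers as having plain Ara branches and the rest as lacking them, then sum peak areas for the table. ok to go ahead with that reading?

A peak that moves and a peak that stays put aren't equally informative, so I'll take them separately. GH62 removes single arabinoses from monosubstituted xylose. It can cleave α-1,2 as well as α-1,3 links, but α-1,3 dominates those branches in grass xylan, so I'm reasonably comfortable with the movers. Ferulate and acetyl esters could block the enzyme, but alkali extraction should have removed them. APTS adds one label per reducing end, so areas are a fair approximation of molar amounts.

Could the stationary peaks just be underdigested? With 2 µM enzyme for 24 hours, a completed control and most peaks shifting fully, a generally weak digest seems unlikely. However, the control only shows that the enzyme handles an exposed arabinose on a simple backbone.

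That leaves the branch's surroundings. GH62 has to seat the xylan backbone in its cleft to reach the arabinose. Miscanthus xylan also carries glucuronic acid and sugar-capped arabinose branches, which survive alkali. One of those on a neighbouring xylose could shield a perfectly plain arabinose, although findings on this differ between labs. Xylanase products tend to retain such crowded stretches because they resist cutting. A stationary peak could therefore either lack plain arabinose or carry one the enzyme can't reach. Neither the blanks nor the dextran ladder would separate those cases, and a longer digest might not either. Summing them all as negatives risks undercounting plain branches, particularly if those few peaks are large.

I'd book the CE and run the digest as planned, with two changes to the interpretation. Log the movers as carrying plain Ara, but total the others separately as "GH62-resistant, structure unresolved". Then, before calling any of those negative, check the relevant fractions by permethylation MS/MS. I'm fairly confident about the movers, and although I can't tell whether any resistant peak hides a plain branch, the risk is too real to record absence.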